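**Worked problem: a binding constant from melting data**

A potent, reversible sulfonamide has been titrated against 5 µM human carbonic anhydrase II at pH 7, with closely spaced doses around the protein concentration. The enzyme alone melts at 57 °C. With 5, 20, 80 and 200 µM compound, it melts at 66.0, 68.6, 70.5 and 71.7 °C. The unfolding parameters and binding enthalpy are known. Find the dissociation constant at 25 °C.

Inspect the shape first. Some picomolar ligands raise the melting temperature only until they match the protein concentration, possibly because release is too slow for equilibration. Such curves need anchoring at the stoichiometric point, since fitting their flat portion understates affinity.

Here the temperature is still climbing at forty equivalents, as equilibrium predicts. Therefore, fit every dose to the ordinary depletion model, Lt = (Ku − 1)[Kd + Pt/(2Ku)], where Lt and Pt are total ligand and protein, and the unfolding constant Ku and Kd are evaluated at each melting temperature. Use the binding enthalpy to refer Kd to 25 °C.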